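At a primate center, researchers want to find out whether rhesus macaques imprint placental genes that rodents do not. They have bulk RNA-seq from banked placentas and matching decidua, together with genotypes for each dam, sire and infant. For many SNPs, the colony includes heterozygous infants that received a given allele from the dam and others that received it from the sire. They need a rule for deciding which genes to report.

Every transcript from a maternal cell carries one of the mother's alleles. Use autosomal sites where she is homozygous and the fetus is heterozygous, and let her cells contribute a fraction f of a gene's reads. If fetal cells use the maternal copy with probability p, the observed maternal share is m = f + (1 − f)p.

Define B as an allele's share when inherited from the dam minus its share when inherited from the sire. Then B = 2m − 1 = f + (1 − f)(2p − 1). A score of 0.8 fits f = 0 with p = 0.9, but equally fits f = 0.8 with p = 0.5. Everything depends on knowing f for that particular gene.

If the attached cells resemble average decidua, f ≈ c × r, where c is the maternal fraction of the sample's RNA and r is the decidua-to-placenta expression ratio. Estimate c by regressing B on r for biallelic genes, and take B − c × r. Demand a significant, replicated magnitude of 0.4 or greater, discard genes with r exceeding 3 and novel blood-enriched genes, and make novel maternal genes clear 0.7 at the highest c.

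However, the attached cells come from the narrow zone of trophoblast contact. Suppose c is 0.04 and a biallelic gene is twentyfold more abundant in them than in the sample. Then f is 0.8. Dilution in bulk decidua might leave r at 1, giving a corrected score of 0.76. The gene passes while ordinary genes balance properly.

The missing information must therefore come from elsewhere. Compare survivors with validated imprints, treating maternal predominance and little nearby parent-specific methylation as suspicious but inconclusive. Localize their RNA in sections, because expression in adjoining maternal cells leaves f unknown even when trophoblast is positive. Finally, measure p where f is zero, in cultured trophoblast or single cells with verified fetal genotypes. Without that measurement, report the tissue's maternal bias as unexplained and withhold the gene from the species comparison.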